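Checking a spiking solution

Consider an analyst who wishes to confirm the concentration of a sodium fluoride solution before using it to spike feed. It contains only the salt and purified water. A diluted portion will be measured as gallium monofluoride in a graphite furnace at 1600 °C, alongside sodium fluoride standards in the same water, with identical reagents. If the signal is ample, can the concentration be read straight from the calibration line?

Yes, it can. Vaporizing at 1600 °C causes trouble when samples bring calcium or phosphate that the standards lack. In simple fluoride solutions, calcium can then lower the result and phosphate inflates it further, which is why about 1300 °C is preferred for mineral-rich extracts.

This solution contains neither, and its medium matches the standards. Temperature therefore affects both equally, and with ample signal, any lost sensitivity is unimportant. The analyst should keep the program, read the concentration from the line and multiply by the dilution factor.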